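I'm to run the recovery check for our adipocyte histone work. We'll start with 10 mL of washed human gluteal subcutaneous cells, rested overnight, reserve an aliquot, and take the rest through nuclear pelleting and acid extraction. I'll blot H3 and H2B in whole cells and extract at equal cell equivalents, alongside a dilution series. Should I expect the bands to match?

Saturated bands could fake a match, but the dilution series will expose that.

The two lanes differ by two operations, a cleanup and an extraction, and recoveries multiply. Even a perfect final step looks poor if the one before it discards half the target, and an end-to-end check can't say which is responsible.

Our cleanup is the nuclear pelleting. With adipocytes it can cut the eventual yield by half or more, though why is unknown and our version might lose less. So I expect weaker extract bands. I'd then be tempted to blame the acid and extract for longer, chasing histones that had never entered the tube.

It makes more sense to skip the nuclei and put whole cells straight into 0.33 M sulfuric acid, starting at one packed-cell volume. I'll give five Dounce strokes, spin at 250 × g for 10 minutes and lift off the oil. Pellet and aqueous phase will rotate together for 2 hours at 4°C before an hour at 100,000 × g. On the limited evidence available, the supernatant should carry two to three times the protein and still be about two-thirds histone. With that preparation, I expect H3 to match the whole-cell lane and H2B to reach at least 70%.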